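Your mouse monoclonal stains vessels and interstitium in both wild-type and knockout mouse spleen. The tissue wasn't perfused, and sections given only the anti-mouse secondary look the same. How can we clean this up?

The anti-mouse secondary is almost certainly detecting the tissue's own immunoglobulin, which is abundant in unperfused spleen. Your secondary-only control shows that the signal doesn't depend on the primary, so diluting the primary won't help.

1. The cleanest fix is to drop the anti-mouse secondary and use directly conjugated primary. Labelling kits generally need antibody free of BSA. Alternatively, premix the primary with labelled anti-mouse Fab fragments and absorb the excess with normal mouse IgG.
2. To keep your current detection, follow the serum block with unconjugated anti-mouse IgG Fab fragments at about 0.1 mg/ml for one to two hours at room temperature, then wash well before adding the primary. A mouse-on-mouse kit does a similar job. Serum, BSA or Fc block alone won't be enough.
3. A secondary specific to the primary's IgG subclass can reduce the background further, although plasma cells may still stain.
4. For future tissue, perfuse with PBS before fixation. This helps, but spleen clears poorly, so keep the block.

Also run a section with neither antibody. Any remaining signal suggests autofluorescence or, with DAB, endogenous peroxidase, which you can quench with 3% hydrogen peroxide for 10 minutes. If you use biotin detection, add an avidin/biotin block.

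Once the secondary-only section is blank, repeat the wild-type and knockout comparison with identical settings. If background persists, a rabbit primary with a secondary cross-adsorbed against mouse avoids the problem.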